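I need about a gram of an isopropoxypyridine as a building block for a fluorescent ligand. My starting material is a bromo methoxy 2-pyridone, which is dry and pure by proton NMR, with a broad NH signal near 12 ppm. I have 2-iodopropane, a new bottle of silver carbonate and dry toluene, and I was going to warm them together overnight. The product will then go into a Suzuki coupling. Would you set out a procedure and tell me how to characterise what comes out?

Silver carbonate in toluene is the right first choice. The case in which to distrust it is protection of an alkoxy pyridone with chloromethyl ethyl ether, where it can deliver the N-isomer alone and an amine base in DMF is preferred. That exception has a narrow evidence base and does not overturn the rule for simple alkyl halides. You are using 2-iodopropane, so expect reaction mainly on oxygen.

1. Begin with 100 mg of pyridone in dry toluene at about 0.2 M, in a foil-wrapped flask fitted with a condenser.
2. In the hood, add 1.2 equivalents of silver carbonate and 2 equivalents of 2-iodopropane.
3. Stir vigorously at about 60 °C overnight. The salt is insoluble, so good mixing matters.
4. Check by TLC. The ether should run well ahead of the starting material. If the reaction has stalled, add another equivalent of iodide, since some can be lost to elimination or evaporation.
5. Cool, filter through Celite and wash the pad with ethyl acetate. Collect the solids as silver waste.
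6. Concentrate the filtrate and record a crude proton spectrum. One isopropyl doublet and one septet indicate a single product.
7. Purify on silica, starting with a few percent of ethyl acetate in hexanes. Any N-isopropyl pyridone will normally elute much later.
8. Record carbon and HSQC spectra as part of normal characterisation. The isopropyl methine carbon should lie near 68–70 ppm on oxygen, compared with roughly 45–55 ppm on nitrogen. Use the mass spectrum to confirm the formula and the retained bromine.
9. Repeat on the scale you need, dry the product and proceed to the coupling.

There is no need to screen solvents or drop the silver. Both the silver salt and the bulk of a secondary halide favour the ether you want.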